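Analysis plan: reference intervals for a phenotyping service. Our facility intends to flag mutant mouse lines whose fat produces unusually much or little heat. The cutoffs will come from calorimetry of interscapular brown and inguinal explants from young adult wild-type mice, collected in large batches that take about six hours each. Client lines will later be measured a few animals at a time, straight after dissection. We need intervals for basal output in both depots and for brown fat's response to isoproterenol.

Eligible data. Reference explants must spend the harvest in medium at 37 °C, which largely preserves basal output. The customary six hours on ice lowers basal heat in both mouse depots, and brown fat loses about half even in the mitochondrial preservation buffer BIOPS. Intervals built from iced tissue would sit too low, making normal, freshly measured client lines look overactive.

A good isoproterenol response will not qualify an iced sample for inclusion. Brown fat with a depressed baseline still responds strongly, and its inflated fold change would make client lines seem sluggish by comparison.

Acquisition. Weighed pieces will go immediately into warm high-glucose DMEM with GlutaMAX, HEPES and 1% BSA. Each batch will be loaded together in DMEM beside medium-only blanks, with 30 minutes of equilibration and 15 minutes of stabilization.

Calculation. We will subtract the blank, divide by tissue mass and average pieces within each mouse and depot. Stimulated output will also be expressed as absolute heat per gram.

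Cutoffs will be calculated separately for each depot, using only explants held at 37 °C and loaded within six hours.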